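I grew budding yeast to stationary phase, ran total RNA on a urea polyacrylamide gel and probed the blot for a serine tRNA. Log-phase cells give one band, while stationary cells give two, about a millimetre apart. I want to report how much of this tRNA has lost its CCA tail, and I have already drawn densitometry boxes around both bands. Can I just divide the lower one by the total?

First identify each band by its 3′ end. Deacylate the RNA, ligate an adapter using a splint that requires a complete CCA tail, and blot it beside unligated RNA. The band that shifts is intact. Confirm that CCA-adding enzyme moves the other into the intact position, then quantify.

Position alone could invert your answer. In starved Trypanosoma brucei, tailless threonine tRNA is three nucleotides shorter than the intact form, yet runs above it on 8% polyacrylamide with 7 M urea. Your yeast tRNA could run either way, so let the ends decide.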